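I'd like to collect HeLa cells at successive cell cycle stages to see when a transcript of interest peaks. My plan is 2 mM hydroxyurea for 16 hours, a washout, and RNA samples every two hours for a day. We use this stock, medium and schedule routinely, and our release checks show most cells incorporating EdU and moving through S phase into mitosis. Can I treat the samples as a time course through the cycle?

Yes, you can. The deciding detail is that your cells demonstrably resume DNA synthesis and reach mitosis on this very schedule.

A washout causes trouble when recovery is merely assumed, or is inferred from growth. Juvenile liver fluke given a week of 25 mM hydroxyurea, for example, enlarge within three days of its removal while EdU-positive nuclei remain rare. You are applying a brief block to a cell line and already have direct evidence that it reverses, so ordinary synchronisation is appropriate.

Seed parallel dishes so that they will remain subconfluent throughout. After the 16 hours, rinse twice with warm medium, add fresh medium and call that time zero. Harvest every two hours, fixing a portion of each sample for a DNA content profile so that you can assign its stage. Include an asynchronous dish as a reference, and normalise to transcripts that are stable across the cycle. Expect synchrony to loosen as the day goes on.

Run the release as planned, and assign the transcript's peak to the stage shown by the matching profile.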